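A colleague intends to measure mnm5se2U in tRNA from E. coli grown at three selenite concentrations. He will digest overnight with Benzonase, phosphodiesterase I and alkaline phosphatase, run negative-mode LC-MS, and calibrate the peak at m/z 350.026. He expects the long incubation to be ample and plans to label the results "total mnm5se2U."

The word "total" is premature. However ample the incubation seems, expect a few percent to remain as dinucleotide and an unknown portion to appear as a +154 Da product, both outside his calibration. He should add the selenium-80 ions 656.051 and 504.0 (±0.2), search a whole full-scan chromatogram, and verify candidates by isotope pattern, modified-base fragments and an enzyme-only blank. No fixed correction can cover an unknown share. He should monitor all three forms and label the free amounts as lower bounds until the other two prove negligible or are accounted for.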